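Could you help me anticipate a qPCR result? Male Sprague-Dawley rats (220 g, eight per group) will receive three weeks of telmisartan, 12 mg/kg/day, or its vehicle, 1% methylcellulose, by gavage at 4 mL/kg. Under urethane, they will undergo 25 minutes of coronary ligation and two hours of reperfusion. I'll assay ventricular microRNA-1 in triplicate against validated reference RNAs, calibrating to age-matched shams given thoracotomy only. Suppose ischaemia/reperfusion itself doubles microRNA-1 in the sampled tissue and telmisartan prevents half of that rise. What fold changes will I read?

You should read about 1.0 in shams, 2.0 in vehicle-treated rats and 1.5 in telmisartan-treated rats. Preventing half the rise removes 0.5 from the doubled value, so telmisartan relative to vehicle will be 0.75, a 25% reduction.

With amplification efficiency near 100%, those values correspond to ΔΔCt values against sham of −1.0 for vehicle and about −0.58 for telmisartan. The drug effect is therefore about 0.42 cycles, so expect individual rats in the two groups to overlap.

Your shams aren't gavaged, so could three weeks of handling or methylcellulose shift these numbers? That would require the dosing routine to alter ventricular microRNA-1 or cardiac injury appreciably. Methylcellulose is essentially unabsorbed, roughly 0.9 mL is a modest volume for these rats, and brief daily handling is minor beside thoracotomy and coronary occlusion. Both ligated groups also receive identical gavage, so any small effect is shared in the drug comparison. The expected group means remain 1, 2 and 1.5.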